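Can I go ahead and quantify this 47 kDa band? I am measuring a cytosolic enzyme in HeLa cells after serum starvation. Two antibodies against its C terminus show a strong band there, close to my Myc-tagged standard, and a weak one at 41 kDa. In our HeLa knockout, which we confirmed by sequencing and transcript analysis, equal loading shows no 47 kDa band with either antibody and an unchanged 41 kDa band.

Yes, use the 47 kDa band. Doubt arises when an assignment rests on antibodies with overlapping immunogens and a tagged standard. Such antibodies can share a strong off-target, and tags can slow a protein disproportionately, leaving the real target as a fainter band below. Your verified knockout has already tested both candidates with your own antibodies and cell type. The strong band depends on the gene, and the weak one is probably nonspecific. You need no further identity controls. Measure within the linear range, normalise to total protein and compare starved with fed cells.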